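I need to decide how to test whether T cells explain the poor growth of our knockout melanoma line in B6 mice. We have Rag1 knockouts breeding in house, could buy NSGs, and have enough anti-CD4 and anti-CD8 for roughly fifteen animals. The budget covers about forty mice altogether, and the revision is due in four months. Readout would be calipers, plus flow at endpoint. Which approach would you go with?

I'd use your Rag1 knockouts and antibody depletion together, and skip the NSGs. The Rag1 mice, assuming a B6 background, test adaptive immunity, while depletion pins the effect on T cells. NSGs add a different background and NK defects, so they're mainly useful later if neither approach rescues growth.

Run control and knockout cells in isotype-treated B6, CD4/CD8-depleted B6 and Rag1 mice, matched for age and sex. Seven per B6 group and six per Rag1 group makes forty, with fourteen depleted. That should detect a large rescue and leave time for analysis.

Give 200 µg of each antibody intraperitoneally three days and one day before implantation, then weekly, checking first that your stock covers the whole run. Confirm depletion in blood with noncompeting clones, such as RM4-4 after GK1.5, and anti-CD8β. If antibody is tight, deplete CD8 alone.

Keep your usual cell dose, since raising it can hide differences. Measure blind three times weekly, and test whether the gap between lines shrinks without T cells, because control tumors may speed up too. Collect for flow before the knockout tumors regress completely.

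Before injecting, make sure that both lines carry the same Cas9, reporter and selection markers, as these can themselves provoke T cell rejection.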